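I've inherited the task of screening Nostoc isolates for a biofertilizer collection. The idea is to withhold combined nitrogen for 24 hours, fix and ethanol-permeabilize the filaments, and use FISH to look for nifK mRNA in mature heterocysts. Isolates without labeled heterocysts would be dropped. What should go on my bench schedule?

One collection could cost us good isolates. After ethanol treatment, Anabaena PCC 7120 heterocysts are cox2-positive until roughly 20 hours, negative at 24 and positive at 48, mature-looking cells included. I can't borrow those hours for nifK in Nostoc, so I'll map each isolate through at least two days, staging by pigment and envelope.

Each collection gets ribosomal RNA and no-probe controls. If only vegetative cells show ribosomal signal, the heterocyst result is unreadable. Every isolate stays until I have a negative with demonstrated probe access and RT-qPCR agreement.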